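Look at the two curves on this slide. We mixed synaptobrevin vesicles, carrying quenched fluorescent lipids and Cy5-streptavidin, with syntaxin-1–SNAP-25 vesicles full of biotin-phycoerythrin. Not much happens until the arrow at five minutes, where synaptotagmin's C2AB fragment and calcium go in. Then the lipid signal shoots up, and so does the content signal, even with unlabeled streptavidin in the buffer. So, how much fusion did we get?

You can't tell yet. Put each probe in the other population, and both curves may shrink dramatically, although the proteins are identical. That outside streptavidin guards only against leakage. So make both labeling arrangements, check that the vesicles match in size, protein, lipid concentration and probe spectra, and run them side by side from several preparations. Show me both results. If they agree, go on and calibrate. If they differ more than your preparations do, don't pick a favorite and don't average them, because none of those numbers tells you how much fused.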